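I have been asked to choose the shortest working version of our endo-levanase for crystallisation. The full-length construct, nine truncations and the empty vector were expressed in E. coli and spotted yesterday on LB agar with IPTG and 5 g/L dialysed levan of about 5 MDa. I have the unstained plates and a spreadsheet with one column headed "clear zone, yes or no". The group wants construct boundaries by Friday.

My boundaries will depend on which truncations I call dead, and that column cannot tell me. Partly digested levan can scatter more light than intact levan, so a very active construct may have a cloudy halo and no clearing at all. If I count it as inactive, I could declare a dispensable region essential. I need to establish activity first.

1. I will rescore the plates against the empty vector, with separate columns for turbid and clear zones. Either keeps a construct in the running.
2. If we have purified enzyme, I will leave about 20 µg in 5 µL on the same agar overnight. A clear centre with a cloudy border would give me a reference for both appearances.
3. For each construct and the empty vector, I will cut plugs under the spot, inside any zone, at its boundary and well away, then melt them at 100°C.
4. I will put 0.5 µL of each on a silica thin-layer plate next to levan, fructose, sucrose, 1-kestose and nystose. It needs two developments in chloroform, methanol and water (90:65:15 by volume) in the fume hood.
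5. I will dip it in water-saturated butanol containing 3% urea and 1 M phosphoric acid, and give it 10 minutes at 120°C.
6. I will count a ladder of oligosaccharides as support for endo-activity if the distant and empty-vector lanes lack it. Intact levan will stay where I loaded it. Ambiguous lanes, including those with only fructose, will need a liquid time course.
7. I will compare the shortest active constructs by initial reducing-sugar release, then choose the boundaries.

The progression from unchanged to cloudy to clear is likely but thinly supported, and our enzyme may differ. My recommendation will therefore rest on the products and rates.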